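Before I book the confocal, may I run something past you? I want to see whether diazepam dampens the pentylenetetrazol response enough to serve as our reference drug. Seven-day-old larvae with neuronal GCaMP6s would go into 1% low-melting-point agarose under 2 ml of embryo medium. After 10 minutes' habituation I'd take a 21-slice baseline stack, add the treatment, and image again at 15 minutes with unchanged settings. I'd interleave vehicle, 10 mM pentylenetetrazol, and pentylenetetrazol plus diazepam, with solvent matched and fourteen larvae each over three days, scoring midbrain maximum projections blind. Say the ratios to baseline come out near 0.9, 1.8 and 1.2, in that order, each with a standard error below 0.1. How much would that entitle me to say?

Let's put the clocks side by side. A small molecule crosses a millimetre of dilute agarose in roughly 10 to 20 minutes, and half that distance in a quarter of the time. So at 15 minutes we may still be short of a plateau. But 2 ml is an ample reservoir, and a ratio of 1.8 tells us that pentylenetetrazol has arrived. If diazepam lags behind, we would underestimate its effect.

Now we compare the stack with the signal. Twenty-one slices take perhaps 20 to 60 seconds, while GCaMP6s transients last a few seconds, so each projection catches some bursts and misses others. That adds scatter, which our standard errors already include. Saturation of the indicator or detector would mainly compress the brightest group, again shrinking the difference. Bleaching or drift amounts to about 10% judging by the vehicle group, far too little to explain the gap.

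Then we do the arithmetic. Pentylenetetrazol adds 0.9 over vehicle, and with diazepam it adds 0.3. The difference of 0.6 has a standard error below about 0.14, so it exceeds four standard errors.

We can therefore say that diazepam, at this dose and time, reduces the pentylenetetrazol-evoked rise in midbrain calcium fluorescence by roughly two-thirds, which is enough to make it our reference drug. We have measured neuronal signal, so reduced swimming cannot account for it. We shouldn't call it complete rescue or translate it into seizure frequency, but the design answers the question, and we can book the confocal.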